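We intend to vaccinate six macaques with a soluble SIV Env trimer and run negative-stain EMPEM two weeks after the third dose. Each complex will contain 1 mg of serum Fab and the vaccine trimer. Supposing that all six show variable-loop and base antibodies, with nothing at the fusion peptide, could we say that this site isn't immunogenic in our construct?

Your six negatives would all come through one measuring tool, so their agreement says little about what that tool overlooks. Where binders of very different abundance are examined together, the leading ones probably mask the rest.

Loop antibodies could do that on your vaccine trimer, leading you to redesign a site that already elicits a response.

For HIV-1 Env, fusion-peptide antibodies can be invisible on the matched trimer and visible on a related one. I can only suspect this for SIV, so check it. Complex every animal's Fabs separately with the vaccine trimer and with a well-folded relative that has different loops, conserves the fusion peptide and binds the sera. Keep conditions and particle counts alike, and pool each animal's findings. Fusion-peptide density on either would refute your claim. Otherwise, state only that neither probe detected it, and seek support from a competition assay.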